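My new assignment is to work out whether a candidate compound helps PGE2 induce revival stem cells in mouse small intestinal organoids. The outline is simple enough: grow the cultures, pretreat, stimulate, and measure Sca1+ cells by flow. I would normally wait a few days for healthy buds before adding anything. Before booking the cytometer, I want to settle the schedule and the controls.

Waiting for buds is the habit I need to drop. Melatonin at 500 µM is a real enhancer in this system when it goes in on Day 1, and it gives no enhancement on Day 3. Since PGE2 still induces Sca1 in older cultures, I could get a convincing positive control beside a misleading negative.

Melatonin also raises YAP activity only at the earlier of those ages. Perhaps it maintains activity that is already there, or perhaps older organoids stop sensing it. My candidate could have different timing, and staining for YAP wouldn't settle that. I need to measure enhancement itself.

So I'll pretreat on Day 1 and then give 500 nM PGE2. My wells will be vehicle, candidate, PGE2, both together, and melatonin followed by PGE2. They must all be the same age, or the stronger early response to PGE2 could pass for enhancement.

With vehicle subtracted throughout, the combination has to beat candidate and PGE2 added together. If it doesn't and melatonin also fails, I'll fix the assay before judging the candidate.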